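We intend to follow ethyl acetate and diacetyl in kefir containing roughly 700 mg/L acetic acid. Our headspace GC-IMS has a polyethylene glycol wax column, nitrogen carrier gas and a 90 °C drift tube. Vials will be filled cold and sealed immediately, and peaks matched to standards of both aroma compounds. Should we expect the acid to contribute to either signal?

Evaporation is the familiar hazard with these volatiles, but cold filling and prompt sealing cover it. Matching to standards can also mislead when different compounds arrive together and drift alike, since the instrument then has no way to distinguish them.

On 5%-phenyl columns, your two compounds can pass for three acetic acid peaks, although the acid may be invisible at your concentration. Results vary between labs, so users of those columns should check all three standards and a low-yeast sample at least as rich in acid. A drift tube near 120 °C may help them separate diacetyl.

That confusion needs coelution, and your wax column is polar. It retains acetic acid far longer than either aroma compound, so any acid signal will come much later and contribute to neither. Keep your drift temperature, and assign both compounds from their standards' retention and drift times as planned.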